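Dear student,

A transfection marker is there to identify cells expressing what you delivered. With three or more premixed plasmids, however, many marked cells fail to express the whole set, for reasons unknown. Counting them all understates what a fully expressing cell produces.

Similarly, a reporter for activated fibroblasts misses most of them soon after a mouse heart attack, probably because it trails the protein that it represents. The negative fraction then contains many positives. Each time, a convenient proxy has replaced the state of the individual cell. Now consider your project.

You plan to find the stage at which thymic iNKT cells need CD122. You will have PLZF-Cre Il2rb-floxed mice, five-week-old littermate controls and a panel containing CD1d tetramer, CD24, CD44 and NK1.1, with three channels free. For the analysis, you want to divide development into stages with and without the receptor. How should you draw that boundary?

Any such boundary implies that a population changes together, whereas laggards keep their old abilities and blur the comparison. Cre is your single marker, promising more than each cell delivers, and receptor loss trails PLZF much as the heart's fluorescence trails activation. You could call a stage independent of CD122 while its cells still carry it.

PLZF-Cre deletes Il2rb slowly and incompletely and leaves protein behind, which probably explains why it fails to reproduce the germline defect. Draw your boundary from the protein. Add CD122 to the panel, genotype sorted cells from stages 0 to 3, and express background-subtracted staining as a fraction of the matched control. Call a stage receptor-free only if its cells fall to background, and be prepared to report that none qualifies.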